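A parasitologist who repeatedly fails to disrupt a gene will naturally assume that the parasite needs it. But some constructs and loci fail for technical reasons on every attempt. In a family of mostly dispensable malaria genes, such failures can account for most of the apparently essential members.

A surveyor of pikas, small mountain mammals, may equally trust each hay pile or call. Occasionally the hay is old or the caller is outside the plot, and over many visits these slips tend to inflate occupancy. Both workers test so many true negatives that infrequent mistakes become a substantial share of their positives.

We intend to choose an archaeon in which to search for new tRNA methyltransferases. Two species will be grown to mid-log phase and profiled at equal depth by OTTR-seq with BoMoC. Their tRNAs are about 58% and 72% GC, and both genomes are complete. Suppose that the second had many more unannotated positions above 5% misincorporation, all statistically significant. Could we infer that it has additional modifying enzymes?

The inference compares totals of positives without knowing what the negatives contribute, and whichever group contains more error-prone negatives will tend to win. Unmodified positions stand where the dispensable genes and empty plots did, with background copying errors supplying the misleading evidence.

For this protocol, the error-prone bases are known to be G and C. They often exceed 5% without apparent modification, and can pass even a test against their own background. The second species has more of them, so we could end up hunting enzymes that don't exist. Recount with base-dependent cutoffs before choosing.

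1. Within each species, test sites against the 75th percentile of rates for their reference base, requiring adjusted p < 0.05.
2. Count these as high-confidence only above 10% for G/C or 5% for A/U.
3. Plot rates by base, and raise a cutoff if much of the background still exceeds it.
4. Compare the species on high-confidence sites, recording weaker significant ones separately as moderate-confidence leads.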